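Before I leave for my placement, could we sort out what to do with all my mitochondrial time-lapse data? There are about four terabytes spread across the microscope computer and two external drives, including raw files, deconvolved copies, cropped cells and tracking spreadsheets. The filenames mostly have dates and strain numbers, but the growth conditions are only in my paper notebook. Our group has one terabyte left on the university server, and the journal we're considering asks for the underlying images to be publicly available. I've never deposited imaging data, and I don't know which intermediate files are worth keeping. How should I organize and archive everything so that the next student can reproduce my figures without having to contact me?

I'd deposit the raw images behind your figures in the BioImage Archive, which is free and handles large datasets, and put the full raw collection in university archival storage. Ask IT about that today, since it is often separate from your group's quota.

1. Scan your notebook first. Make a spreadsheet with one row per movie, giving filename, strain, genotype, growth conditions, replicate, pixel size, frame interval and figure panel.

2. Keep raw files in their original format, plus tracking tables, crop coordinates, manual corrections, scripts and software settings. Drop crops and deconvolved copies only if you can regenerate them, keeping those used in figures.

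3. Make one folder per experiment, with raw and analysis subfolders. Avoid renaming files, which can break links.

4. Keep two copies in separate places, and verify checksums before deleting anything. If archival storage is delayed, two 8 TB drives will do. Use the server for documentation, analysis and figure data.

5. Start the deposit now, as uploads can take days. Set a release date to suit publication, and give your supervisor access. Put the code on Zenodo.

6. Write a README tracing each figure from raw file to plot, then have a labmate reproduce one panel unaided before you leave.

If time runs short, prioritize the spreadsheet, because only you can make it.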